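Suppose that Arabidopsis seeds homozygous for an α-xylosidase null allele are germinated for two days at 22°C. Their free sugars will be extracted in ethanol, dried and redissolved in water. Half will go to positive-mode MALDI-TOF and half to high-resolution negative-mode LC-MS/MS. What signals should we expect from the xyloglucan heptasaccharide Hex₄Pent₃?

Residual enzyme might prevent accumulation in a weak mutant, but this allele is null. The subtler issue is predicting one compound per mass, since compounds of nearly equal size merge under the familiar label. On blots of the protein RUFY1, one antibody detects another protein just where the short form belongs, inflating the apparent total.

Here the sodium adduct belongs at m/z 1085 and the potassium adduct at 1101, but an oxidized sodium adduct also fits 1101. Reading both peaks as unmodified sugar would overpredict its negative ion at 1061.341.

For unknown reasons, the sugar in such seeds can be heavily oxidized. Be prepared for a faint 1061.341 and a dominant 1077.336, and search for both. Fragment the heavier ion, expecting a 136 Da cross-ring loss where the ordinary sugar loses 120. Report the forms separately, and use standards for molar proportions, because the oxidized one may ionize better.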